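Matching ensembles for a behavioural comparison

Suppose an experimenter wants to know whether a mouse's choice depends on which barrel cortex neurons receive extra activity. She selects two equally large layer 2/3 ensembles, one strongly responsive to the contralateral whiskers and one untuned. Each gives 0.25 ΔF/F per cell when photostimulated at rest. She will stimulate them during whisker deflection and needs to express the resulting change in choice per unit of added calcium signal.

The denominator must be the signal added during touch. This is C − S, where C is the combined response and S is the sensory response. Equal responses to light alone, P, do not guarantee equal additions.

For well-driven, contralateral-preferring neurons, take C = P + S. They keep the full 0.25 and warrant no correction for sensory inhibition. For untuned or ipsilateral-preferring neurons, take C = P + S − D, with D around 0.1 ΔF/F. They gain only about 0.15.

Thus the tuned ensemble receives roughly two-thirds more added signal. Using 0.25 for both, or discounting both to 0.15, hides this difference and could make a larger dose look like a special influence on choice.

Verify each target's side preference and responsiveness by ROC analysis on separate trials, since nominally tuned ensembles often contain mostly untuned cells. Multiply each class's gain by its cell count, total these, and divide the behavioural change by that total. Because support for the default D is limited, measure P + S − C for each class on interleaved trials before drawing conclusions.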